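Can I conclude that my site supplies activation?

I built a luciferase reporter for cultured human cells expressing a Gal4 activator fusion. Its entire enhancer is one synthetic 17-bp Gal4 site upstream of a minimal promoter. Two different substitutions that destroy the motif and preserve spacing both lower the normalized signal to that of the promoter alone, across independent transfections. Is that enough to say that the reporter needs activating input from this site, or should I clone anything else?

Yes, that is enough, and you can report the ordinary conclusion.

Substitutions can mislead when a site sits among other inputs in an enhancer. A damaged patch may disable a remainder that would otherwise work, so several mutants can all be silent even though removing the whole patch is tolerated. A deletion can also be tolerated because it takes out an activator together with an adjacent repressor. In such enhancers, you compare substitutions with a regional deletion and pursue any disagreement with inversions and mutations in neighboring sites.

Your enhancer, however, consists of a single Gal4 site. It has no remainder to disable and no adjacent repressor element. Deleting it would just recreate the promoter control that you have already measured.

Using two different replacements also makes an accidentally created repressor site unlikely. Plot the intact reporter, both mutants and the promoter control, showing each independent transfection, and state that expression above the basal level requires activating input from the Gal4 site in this construct.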